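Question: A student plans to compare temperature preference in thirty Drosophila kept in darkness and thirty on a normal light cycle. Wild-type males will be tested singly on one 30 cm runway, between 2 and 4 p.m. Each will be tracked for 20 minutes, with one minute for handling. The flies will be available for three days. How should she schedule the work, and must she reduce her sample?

Model answer: The number of subjects that fit a session depends on the time spent on each, so that figure should be examined before anything is sacrificed to it. A duration carried over from another form of an assay may far exceed what is needed. The excess is then paid for in lost replicates, or in sessions so long that the trait changes during them.

At 21 minutes per fly, she completes five a day, or fifteen altogether, only a quarter of her planned sample. Fitting in all sixty would take seven hours daily. Because preference normally rises through the day, late flies would read warmer, adding scatter or biasing whichever group went last.

She should need neither compromise. The 20-minute convention belongs to group assays, whereas an isolated fly settles in about three minutes. One reading then gives much the same result as waiting 10–20 minutes, and tracking is unnecessary. As the evidence is limited, she should check 3, 10 and 20 minutes beforehand on about a dozen other flies each.

Provided any drift is unimportant, three minutes plus one for handling gives 120 ÷ 4 = 30 flies per window. She can keep all sixty and finish in two afternoons, alternating fifteen from each group per session.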